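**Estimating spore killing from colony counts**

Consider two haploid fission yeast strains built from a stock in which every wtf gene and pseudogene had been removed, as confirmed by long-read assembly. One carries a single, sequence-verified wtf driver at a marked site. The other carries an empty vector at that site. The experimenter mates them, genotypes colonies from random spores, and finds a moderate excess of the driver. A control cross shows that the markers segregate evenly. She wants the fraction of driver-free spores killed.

A hasty reading might blame the moderate bias on a hidden wtf antidote and dismiss a sound measurement. That problem arises when a paralog acquires driver sequence during crossing and rescues spores, which is why close paralogs normally need sequencing in both parents. These parents have no other wtf sequences, so there is nothing to convert or screen. Proceed as usual. Divide driver-bearing colonies by all colonies scored to obtain T, and calculate the killed fraction as k = 2 − 1/T. Transform the binomial confidence limits likewise, and report the estimate for this background.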